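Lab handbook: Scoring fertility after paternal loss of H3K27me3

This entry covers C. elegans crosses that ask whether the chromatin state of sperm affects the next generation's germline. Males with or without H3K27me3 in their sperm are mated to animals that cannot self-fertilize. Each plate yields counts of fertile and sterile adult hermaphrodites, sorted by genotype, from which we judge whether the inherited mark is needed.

These counts arise from the sperm's marking and the mother's background together. Sterility reportedly needs mes-3/+ mothers that are also homozygous for fem-2(ts), so blocking selfing another way risks a false negative.

1. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, where it can self, and draw both parents from it.
2. Move L4s to 24 °C and collect their GFP-positive daughters, which have the sensitizing genotype. Verify that they produce no self-progeny, which would contaminate the counts.
3. Grow males at 15 °C. GFP-negative males supply unmarked sperm, and their GFP-positive brothers supply marked controls.
4. Mate and rear at 15 °C, because this condition is known to work and warmth may not help.
5. Compare sperm types within each offspring genotype in three or more independent experiments, to separate marking from genotype. Expect unmarked sperm to sterilize roughly nine tenths of homozygotes and three quarters of heterozygotes.
6. Run this cross beside any variant before invoking zygotic rescue, because the background requirement is poorly characterized.
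7. Report maternal genotype and temperatures, since the conclusion may not extend to wild-type worms.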